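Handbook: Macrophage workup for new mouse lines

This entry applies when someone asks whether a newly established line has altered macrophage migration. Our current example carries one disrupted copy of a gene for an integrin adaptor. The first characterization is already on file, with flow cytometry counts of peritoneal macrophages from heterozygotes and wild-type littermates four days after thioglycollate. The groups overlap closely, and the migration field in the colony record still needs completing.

Lavage counts arise from cells entering the cavity minus cells lost. Poor motility may slow both processes and leave totals unchanged. How often this happens is unknown, so test each line.

1. Set equivalence margins and confirm that your lipopolysaccharide (LPS) batch clearly lowers wild-type counts, because an inactive batch tests nothing.
2. Four days after thioglycollate, randomize both genotypes to intraperitoneal LPS (1.25 µg in 250 µL) or PBS. Lavage at four hours, which leaves little time for replacement.
3. Count live F4/80-positive cells, excluding eosinophils because they also stain.
4. Divide the mutant LPS/PBS ratio of geometric means by the wild-type ratio. This quotient, Q, suggests impaired exit above 1. Obtain its interval from the genotype-by-treatment interaction on log counts, which compares the responses directly.
5. Always run transwells on LPS-free cells, since adhesion or death also reduces lavage recovery. Analyze basal and MCP-1 wells separately to preserve general motility differences.
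6. Record "altered" when Q's interval excludes 1 and transwells concur. "Normal" requires both assays' intervals within your margins. Anything else is inconclusive or assay-specific.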